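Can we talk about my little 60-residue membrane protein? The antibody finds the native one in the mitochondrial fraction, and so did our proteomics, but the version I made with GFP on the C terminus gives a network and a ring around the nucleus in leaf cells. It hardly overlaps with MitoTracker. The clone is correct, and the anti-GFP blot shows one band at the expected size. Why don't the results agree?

My best bet is that the GFP is sending your protein to the ER, which is what a network plus a nuclear ring usually means. Two methods put the native protein with mitochondria, and the blot only shows that the fusion is intact. I'd consider these causes in order.

1. The tag disrupts targeting. Many tiny membrane proteins are tail anchored, and adding 27 kDa after the membrane segment lets the signal recognition particle capture it for the ER. GFP may also mask basic residues beside that segment that direct it to mitochondria. Move GFP to the N terminus with a flexible linker, keeping the native C terminus. If an N-terminal targeting signal is predicted, use a single HA tag and immunostain.
2. Overexpression saturates mitochondrial targeting. Use the native promoter, or infiltrate at an OD600 of 0.05 to 0.1 and image at 36 to 48 hours.
3. The native protein really is in the ER. This commonly contaminates mitochondrial fractions and could mislead both the antibody and proteomics results.

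The quickest test is to compare both tag orientations at low expression, alongside mCherry-HDEL and, separately, MitoTracker. Image each fusion against both markers, since even a bright fusion can miss a whole compartment. Rescue by moving GFP implicates the tag, while mitochondrial signal only in dim cells implicates dosage.

If both stay in the ER, blot a gradient of wild-type membranes and see whether the native protein follows VDAC or BiP. Use Tricine gels and 0.2 micron PVDF to retain such a small protein.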